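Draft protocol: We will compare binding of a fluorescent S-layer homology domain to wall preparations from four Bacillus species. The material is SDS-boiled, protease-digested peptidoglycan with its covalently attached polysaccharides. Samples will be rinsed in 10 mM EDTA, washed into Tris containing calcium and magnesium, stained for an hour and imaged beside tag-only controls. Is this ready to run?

Comments: Stickiness of the tag is the obvious objection, and the tag-only controls cover it.

I also paused at the rinse, since cleaning a binding substrate can wash away its more delicate attachments. On whole bacteria, EDTA can produce false negatives with these probes, probably by disrupting an outer membrane or S-layer that carries the ligand. That requires such a layer to be present. These purified walls have neither, and chelation cannot release their covalently linked polysaccharides. Divalent cations are also restored before binding. Proceed as written.

1. Rinse the walls in EDTA and wash them into the binding buffer.
2. Incubate with probe or tag alone for one hour.
3. Wash, image and compare the four preparations.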